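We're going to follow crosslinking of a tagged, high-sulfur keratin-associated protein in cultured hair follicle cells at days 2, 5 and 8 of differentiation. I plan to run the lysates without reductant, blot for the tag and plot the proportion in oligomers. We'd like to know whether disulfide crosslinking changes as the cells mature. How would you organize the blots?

First check for monomer in your non-reduced lanes, and if you see mixtures, proceed as planned. Proteins this rich in cysteine can run solely as oligomers, so a plot flat at 100% could conceal a change.

In that event, try partly reducing unboiled aliquots with 4% final β-mercaptoethanol. Lower the dose if oligomer vanishes, or raise it if monomer is absent, until both show. Give every time point that same dose, incubation time and temperature, with expression, protein concentration and loading matched. Plot oligomer/(monomer + dimer + oligomer) as the proportion withstanding treatment.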